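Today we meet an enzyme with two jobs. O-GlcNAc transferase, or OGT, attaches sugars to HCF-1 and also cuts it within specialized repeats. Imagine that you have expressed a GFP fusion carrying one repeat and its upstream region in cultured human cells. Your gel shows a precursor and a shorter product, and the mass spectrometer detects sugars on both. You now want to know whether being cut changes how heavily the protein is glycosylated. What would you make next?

Most of us would turn the cleavage-site glutamate into glutamine, and the resulting fall in glycosylation would fool us. That glutamate normally loosens the repeat's hold on OGT carrying UDP-GlcNAc. Without it, you have built a stickier site that can never be cut. The enzyme probably stays parked there and neglects the upstream region. Alanine, aspartate and serine lower glycosylation too.

So your first and most important move is to stop the enzyme from parking. Leave glutamate 10 alone, and make alanines of the repeat's threonines at 17, 19, 21 and 22. Cleavage fails, but the upstream region still attracts OGT by itself. With an unfamiliar substrate, you must test that independent binding, because this design cannot separate two reactions that need the same docking site.

Second, make another construct lacking the whole repeat. The glutamine mutant comes along only as a comparison for trapping.

Third, before buying any DNA, ask whether trypsin will give measurable peptides. If you must introduce lysines, introduce them in all constructs, and show that they disturb neither cutting nor total glycosylation.

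Fourth, demonstrate that your mutants are uncut, and measure their binding to OGT. Include UDP-GlcNAc, since the extra stickiness is masked with UDP or without cofactor.

Fifth, analyze wild-type precursor, wild-type product and each mutant separately by LC-MS/MS. Take the same upstream peptide, add up all its forms, including the sugar-free one, and express each as a fraction of that sum.

Finally, compare the patterns. A loss restricted to glutamate substitutions is an artifact. A change common to docking mutant and deletion could mean lost cutting or lost recruitment. Agreement among those two, precursor and product says that cutting hardly matters.

Remember that this picture rests on sparsely replicated work with overexpressed fragments, and trapping inside cells is inferred. Let your own replicates tell you which differences to believe.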